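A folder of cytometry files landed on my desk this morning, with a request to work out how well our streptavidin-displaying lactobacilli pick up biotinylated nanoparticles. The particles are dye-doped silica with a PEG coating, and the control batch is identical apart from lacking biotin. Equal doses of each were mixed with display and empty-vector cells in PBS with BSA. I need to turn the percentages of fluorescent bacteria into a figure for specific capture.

Normally I would subtract the ligand-free control, although that can overcorrect when particles come from mammalian cells. Their glycoproteins probably bind lactobacillus lectins despite BSA, and a competing mannoside is then worth adding. These particles are PEG-coated silica and carry no glycans, so that cause is absent and I need no sugar or rerun. I will take the display strain's percentage with biotinylated particles, subtract its percentage with control particles, check that the empty-vector difference is near zero, and report all four readings.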